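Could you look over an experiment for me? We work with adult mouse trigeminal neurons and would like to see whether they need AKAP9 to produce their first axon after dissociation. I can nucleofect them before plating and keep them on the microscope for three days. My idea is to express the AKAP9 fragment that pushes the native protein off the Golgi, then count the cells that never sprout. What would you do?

I would film fluorescently marked CRISPR knockouts. In adult rat DRG neurons, that fragment serves for brief measurements around 24–36 hours, but later harms viability, making death look like failed sprouting. Knockout works quickly enough there.

Deliver membrane GFP plus BFP-marked Cas9 against mouse AKAP9 before plating, and include a non-targeting control. Count first axons among living, BFP-positive cells that started without one, recording deaths separately.

The rat timing may not transfer, so first run a pilot checking AKAP9 staining at 48 hours, when controls sprout, and survival across all three days.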